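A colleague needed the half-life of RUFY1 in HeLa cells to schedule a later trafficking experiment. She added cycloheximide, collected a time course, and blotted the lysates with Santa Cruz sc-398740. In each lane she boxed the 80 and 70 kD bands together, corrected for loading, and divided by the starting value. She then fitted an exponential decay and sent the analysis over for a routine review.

Remove the 70 kD band from the measurement before fitting anything. Although it lies where short RUFY1 should run, the band this antibody detects there in HeLa is unaffected by RUFY1 knockdown and must be treated as non-specific.

The half-life is very sensitive to this choice. If the unrelated protein is stable and makes up a fraction f of the starting signal, then:

Apparent fraction remaining = (1 − f) × true fraction remaining + f

Were f one third, the combined signal would take two true half-lives to reach 50%. Were it above one half, the signal would never get there. If the other protein also decays, the curve mixes two lifetimes, so subtracting a guessed constant is unsafe.

The analysis should be redone as follows.

1. Inspect the separation, and repeat the gel with a longer run if the bands touch.
2. Enclose only the 80 kD band, and sample background away from both bands.
3. Using bright-on-dark images, calculate area × (band mean − background mean).
4. Divide by a loading signal that remains stable during the chase, then by the mean time-zero ratio on the same membrane.
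5. Fit the values to exp(−kt), check that the curve describes them, and calculate the half-life as ln(2) / k.
6. Run control lysate alongside a knockdown of all isoforms and reuse the boxes. A substantial residual points to weak depletion or contaminating signal. This check is worthwhile because the band assignment rests on sparse evidence and lots can differ.

She should report the half-life of long-isoform RUFY1. Any short isoform concealed at 70 kD could turn over at another rate. If her trafficking experiment depends on both, she needs an antibody validated for each.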